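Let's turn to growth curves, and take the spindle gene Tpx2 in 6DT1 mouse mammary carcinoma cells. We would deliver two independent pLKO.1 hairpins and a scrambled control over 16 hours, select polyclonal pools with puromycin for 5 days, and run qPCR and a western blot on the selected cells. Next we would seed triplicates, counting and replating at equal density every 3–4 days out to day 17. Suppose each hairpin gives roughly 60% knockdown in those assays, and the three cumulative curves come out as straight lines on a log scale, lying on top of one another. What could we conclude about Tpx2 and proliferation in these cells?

Your counts measure net population growth, meaning division minus death, and replating keeps crowding from masking a difference. They are also sensitive: assuming roughly one doubling a day, a 5% slower rate would leave nearly a twofold gap by day 17.

My first concern would be that knockdown fades, through silencing or overgrowth by weakly depleted cells. But if depletion slowed growth, the hairpin curves would start shallow and then steepen as the pools escaped. Yours are straight and overlap from the first interval, just after you confirmed knockdown. Escape would have to be almost immediate in both pools, which is unlikely after it persisted through selection. A day 17 blot would document durability, but the early result doesn't depend on it.

The other concern is that severely depleted cells were lost during selection. That is possible for a spindle protein, but you measured knockdown in the survivors, so the result still applies to the depletion they carry.

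You can conclude that reducing Tpx2 by about 60% has no detectable effect on net 6DT1 proliferation under these culture conditions. The remaining 40% or so is evidently enough. This doesn't show that Tpx2 is dispensable, which would require much deeper depletion or a knockout.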